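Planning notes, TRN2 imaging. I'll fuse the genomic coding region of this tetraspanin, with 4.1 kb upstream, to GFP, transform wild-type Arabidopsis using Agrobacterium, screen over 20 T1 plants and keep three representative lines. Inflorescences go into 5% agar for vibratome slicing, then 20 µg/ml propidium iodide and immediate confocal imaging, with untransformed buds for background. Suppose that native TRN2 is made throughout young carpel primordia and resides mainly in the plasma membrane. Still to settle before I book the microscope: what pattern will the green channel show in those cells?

The green channel should show thin outlines around cells throughout the young carpel primordia, giving a honeycomb pattern in optical sections. The outlines will lie close against the propidium iodide signal in the walls, usually too close to resolve separately. Nuclei and most of the cell interior should be comparatively dark, perhaps with a few puncta or faint internal signal from protein in transit.

The genomic coding region and 4.1 kb of upstream sequence should reasonably reproduce the native expression domain, while the tetraspanin's four transmembrane segments anchor the fusion in the membrane. GFP is nearly as large as TRN2, so could it disrupt delivery? It would have to prevent folding or mask a trafficking signal, which would typically leave a reticulate pattern and rings around nuclei from retention in the endoplasmic reticulum. However, both ends of a tetraspanin face the cytosol, where GFP folds independently, away from the extracellular loops. Terminal tags are generally tolerated in this family, and nothing here suggests an exception. Whether the fusion can rescue a mutant is a separate question from where it appears.

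Screening more than 20 T1 plants lets me avoid unusual insertion effects and very strong expressers. Imaging fresh slices preserves the membranes, and untransformed buds will identify plastid and cut-surface autofluorescence. I can book the microscope and set it up to image cell outlines across the whole primordium.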